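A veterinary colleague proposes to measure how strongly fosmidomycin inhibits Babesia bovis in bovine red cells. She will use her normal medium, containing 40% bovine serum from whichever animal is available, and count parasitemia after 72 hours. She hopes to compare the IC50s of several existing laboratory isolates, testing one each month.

The main change I recommend is to set aside one serum lot and use it at one concentration for every isolate. Otherwise isolate and serum vary together.

In cultured Plasmodium falciparum NF54, lipid salvaged from only 10% human plasma weakens fosmidomycin, and delipidation reduces the IC50 some threefold. Normal growth gives no warning. Whether Babesia in bovine serum behaves this way needs its own test.

She should compare whole and delipidated serum from one animal, at equal concentration, in three parallel runs with matching red cells and counting. The malaria recipe is a starting point: solvent-extract 20 mL, dialyze overnight against 5 L of 0.9% saline, and supplement the medium with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Untreated Babesia must grow comparably in both, and she should not assume the stripped serum abolishes salvage.

If the IC50 consistently drops, she should report each condition separately. If it holds within error, she should keep her normal medium. Either way, she should rank the isolates in the reserved lot.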